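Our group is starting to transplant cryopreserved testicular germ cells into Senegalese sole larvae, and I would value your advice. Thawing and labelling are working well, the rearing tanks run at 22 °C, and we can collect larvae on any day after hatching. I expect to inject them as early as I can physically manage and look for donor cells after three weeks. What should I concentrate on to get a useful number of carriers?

Concentrate on timing, and hold off until metamorphosis is just beginning. In your tanks, that should be about ten days after hatching, at roughly 5.2 mm. Examine larvae daily, accept early eye migration and pass over fully settled fish.

Expect around a quarter to become carriers. Although younger larvae have immature immunity, using them can more than halve your success, as can injecting late in metamorphosis. The exact best day is uncertain, so try small batches on either side and compare the fractions with donor cells in the gonadal region.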